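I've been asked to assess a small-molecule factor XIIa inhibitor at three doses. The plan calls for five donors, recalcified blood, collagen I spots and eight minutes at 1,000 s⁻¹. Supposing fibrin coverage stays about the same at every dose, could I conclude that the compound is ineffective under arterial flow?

I'd be generalising from a preparation that is hardly provoked. A dependence can stay invisible until the system is driven. I remember a peptide that frees sodium channels from their anchoring protein. It looks inert in resting neurons and reduces current after sensitisation, probably because more channels then need holding at the surface.

Plain collagen is my resting neuron. Vehicle fibrin will be sparse, so all three doses could look useless even if they work.

So no, I couldn't. I need collagen plus immobilised tissue factor as a primary surface, because factor XIIa inhibition can take away more fibrin there, despite the expected bypass. That hasn't held in every lab, so I'll verify it. I'll overlay about 500 pM, adjusting until vehicle fibrin comes mostly in the second half of the run, and include 40 µg/mL corn trypsin inhibitor from collection as a reference. I'll record absolute coverage lost per donor. A negative will count only if the reference reduces fibrin on that spot and my compound doesn't.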